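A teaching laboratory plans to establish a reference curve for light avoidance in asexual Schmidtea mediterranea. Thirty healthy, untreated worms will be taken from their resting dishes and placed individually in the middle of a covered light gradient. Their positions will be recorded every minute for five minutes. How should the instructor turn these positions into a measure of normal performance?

Begin with what moves a worm along the arena. Let x be its displacement from the middle, counted as positive toward the dark. Undirected crawling gives an expected x of zero, while light avoidance makes it positive.

At each minute, therefore, calculate the mean displacement m and standard deviation s. For thirty worms, t = m/(s/√30), with 29 degrees of freedom. Time zero reflects only where the instructor put the animals, which leaves five tests and a Bonferroni threshold of 0.05/5 = 0.01.

Next, ask whether displacement depends on what the worm has just been through. It does in animals depleted of glia by Notch pathway RNAi. They perform almost normally at rest, but reach the dark late or not at all after 20 minutes of shaking under direct light, so they need measuring in both states.

These thirty worms are healthy and untreated, and animals with intact glia and Notch signaling keep their normal phototaxis after that treatment. Their resting performance is representative. Run the assay as planned and use the mean positions, with confidence intervals, as the reference curve.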